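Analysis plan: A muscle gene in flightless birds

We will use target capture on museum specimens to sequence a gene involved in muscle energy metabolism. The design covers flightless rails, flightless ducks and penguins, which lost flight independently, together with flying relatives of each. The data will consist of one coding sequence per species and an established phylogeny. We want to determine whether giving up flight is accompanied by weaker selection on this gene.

We will use RELAX, which fits ω(test) = ω(reference)^K, where ω is dN/dS. K below 1 indicates relaxation, and K above 1 indicates intensification. Grouping birds by a shared trait forces them to share K, just as grouping a single clade does. One group could then produce significant intensification while another is relaxed. Our conclusions will therefore depend chiefly on steps 4 and 5.

1. We will confirm premature stops, frameshifts and splice-site mutations in the reads and place them on the tree. Unshared mutations will suggest independent losses. Alignable pseudogenes will be kept with disrupted codons masked.
2. Before fitting anything, we will fix rails, ducks and penguins as the groups, along with one reference set of flying branches. We will not subdivide into sets of a few short branches.
3. We will test all flightless branches together and regard the outcome as provisional.
4. We will test each group alone, including internal branches reconstructed as flightless. The reference will be specified explicitly, and other flightless branches will remain unlabelled. We will apply the Holm correction.
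5. We will compare K estimates as well as p-values. If directions agree, the combined estimate will serve as a summary. If they conflict, we will report each group, make no general claim about flightlessness, and repeat the combined test without the apparent driver.
6. We will check each result against the mutation map and branch-model dN/dS. Intensification alongside pseudogenes will prompt a search for alignment errors or mixed regimes. A rerun without pseudogenes will assess the intact copies.
7. We will apply identical partitions to related genes to assess whether any shift is gene-specific.

Nonsignificant results will be called inconclusive, particularly for recent losses of flight. Relaxation will not be taken as proof of lost function. For copies too eroded to align, the inactivating mutations will be our evidence.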